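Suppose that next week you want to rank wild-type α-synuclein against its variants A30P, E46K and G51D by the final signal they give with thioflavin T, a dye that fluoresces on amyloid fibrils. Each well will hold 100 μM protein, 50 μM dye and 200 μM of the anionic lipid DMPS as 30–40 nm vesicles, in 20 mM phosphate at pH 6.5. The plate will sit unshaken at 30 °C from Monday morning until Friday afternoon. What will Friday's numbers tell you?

They will tell you the order at about 100 hours, and that order reverses. In this DMPS assay, E46K and G51D are dimmer than wild type at 100 hours and roughly 50 or more times brighter at 400. G51D lies flat for about a week, while E46K pauses on false plateaus. You cannot simply assume that slow variants catch up, because A30P is still below wild type at 400 hours.

So read every 20 minutes for 400 hours. Use triplicates with and without lipid in a foil-sealed nonbinding plate, with 0.01% sodium azide. E46K and G51D double as your positive controls: if nothing rises late, troubleshoot and repeat. Check detector headroom too, first trying a gain that puts the wild-type plateau below 1% of the range.

When wells surge, check their volume, protein integrity and fibril content, then confirm with an independent preparation. Some of that brightness could come from different dye binding, so measure the remaining soluble protein if you want yield. Book the reader for seventeen days, and report the order at 40, 100, 200 and 400 hours.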